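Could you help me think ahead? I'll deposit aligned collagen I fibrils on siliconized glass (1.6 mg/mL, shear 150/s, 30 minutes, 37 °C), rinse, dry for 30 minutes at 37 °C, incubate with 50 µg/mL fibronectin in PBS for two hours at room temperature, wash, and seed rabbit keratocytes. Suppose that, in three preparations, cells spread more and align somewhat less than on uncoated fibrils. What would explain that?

Most likely, fibronectin adds adhesion sites that promote spreading and partly override the fibrils' directional cue. It binds collagen and also adsorbs to the siliconized glass between fibrils. Keratocytes can then attach through fibronectin receptors such as α5β1 and extend sideways, where previously their best grip lay along the collagen. The remaining topography still guides them, so alignment weakens without disappearing.

Could the soak and washes have disordered the fibrils instead? They would have to detach and reorient, which is unlikely once dried onto the glass. Two hours in room-temperature PBS is mild, and your uncoated fibrils also sit in liquid throughout culture. Added, less directional adhesion explains both observations.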